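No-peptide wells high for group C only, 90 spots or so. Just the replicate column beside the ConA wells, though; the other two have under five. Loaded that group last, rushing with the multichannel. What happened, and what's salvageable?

Most likely you carried ConA into the neighboring column while loading group C, by reusing tips that had touched the ConA wells or by splashing. Activated or contaminated cells would have raised all three replicates, so group C should be salvageable.

- Check the well images. Normal spots spread across the membrane fit ConA carryover. Blotches or spots crowded on the ConA side suggest leakage or spillover during development, and you would exclude those wells too.
- Drop that whole no-peptide column for group C and use the two clean replicates as background. Keep the raw counts and record why.
- Retrace your loading order. Peptide wells beside the ConA, or loaded afterward with the same tips, could be falsely high. Compare them with unexposed replicates, and exclude by position if they show the same pattern.

If two clean replicates remain per condition, use the data and check whether the exclusions change any conclusion. If all the peptide replicates could have been exposed, repeat those samples from frozen cells if you have them, alongside a comparison group, or flag them as unreliable.

Next time, leave an empty column beside the positive controls, change tips between columns, and add ConA last, after all the cells are in.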